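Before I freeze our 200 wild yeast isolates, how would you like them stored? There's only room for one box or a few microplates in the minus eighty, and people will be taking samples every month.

Please use 96-well plates with glycerol, keeping separate master and working sets, since 200 ordinary cryovials won't fit in one box.

1. Grow each purified isolate in YPD to a dense culture, allowing slow ones extra time.
2. Mix 100 µL with 50 µL of sterile 50% glycerol per well. Three plates hold everything, with blank wells for spotting contamination.
3. Make two sets, seal with freezer-rated foil, label the plates themselves and save a shared map.
4. Check that everything revives, then leave the master untouched, ideally in another freezer.

For monthly sampling, keep the working plate on dry ice, pierce the well, scrape with a sterile tip and reseal. Thawing and peeling seals cause most losses and cross-contamination. If only three plates fit, keep those as masters and sample from agar slants at 4 °C, renewed every six months.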